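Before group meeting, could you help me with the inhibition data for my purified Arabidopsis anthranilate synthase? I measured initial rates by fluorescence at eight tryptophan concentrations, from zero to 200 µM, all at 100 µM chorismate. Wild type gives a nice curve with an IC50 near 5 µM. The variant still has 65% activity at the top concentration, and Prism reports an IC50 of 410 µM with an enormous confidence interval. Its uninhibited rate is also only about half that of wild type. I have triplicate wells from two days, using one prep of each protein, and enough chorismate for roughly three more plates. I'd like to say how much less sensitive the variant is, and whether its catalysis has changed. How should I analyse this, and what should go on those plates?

Report the IC50 as greater than 200 µM, making the variant over 40-fold less sensitive at 100 µM chorismate. The 410 µM is an extrapolation. Normalise to each day's uninhibited rate and treat days as your replicates.

The halved rate could reflect kcat, Km or less active protein. A higher Km would matter mechanistically too, as tryptophan typically behaves competitively with chorismate.

Use two plates, on separate days, for chorismate curves of both proteins without tryptophan, with eight concentrations from about 5 to 500 µM and saturating glutamine. On the third, extend tryptophan to about 5 mM, with anthranilate standards at each concentration to catch fluorescence interference.

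A Km shift is independent of enzyme concentration, but a kcat difference needs independent preps, so call that preliminary at group meeting.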